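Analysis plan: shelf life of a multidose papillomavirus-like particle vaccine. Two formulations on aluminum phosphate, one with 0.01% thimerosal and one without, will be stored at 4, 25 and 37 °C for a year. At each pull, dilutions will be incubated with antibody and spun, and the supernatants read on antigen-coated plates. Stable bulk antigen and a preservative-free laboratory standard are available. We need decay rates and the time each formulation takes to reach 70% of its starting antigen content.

Each reading arises from leftover antibody, which reaches the plate together with any dissolved thimerosal. The preservative can lower maximum signal and alter slope, possibly by damaging the coating or antibody. Because low signal implies more antigen, the laboratory standard could exaggerate shelf life. The size of this bias is unknown, and dividing by day zero need not remove it.

1. We will compare unstressed curves of both formulations without constraints.
2. Each formulation will have its own unstressed reference, identical in antigen, adjuvant, buffer and preservative, diluted alongside its samples.
3. We will fit that reference with a four-parameter logistic and fix its plateaus and slope for those samples only, checking their fit.
4. Percent remaining will be 100 × reference EC50/sample EC50, where EC50 is the curve's midpoint concentration.
5. If decay is first order, regressing ln(percent remaining) on time gives slope −k, and the estimated time to 70% is −ln(0.70)/k.

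Refrigerated references may decay, so we will prepare them fresh from bulk, adding thimerosal at a fixed time before testing. This extension is untested, so we will check it with known dilutions, requiring 80–120% recovery. Matching hides immediate preservative damage, which we will investigate using the preservative-free arm and antigen-free placebos.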